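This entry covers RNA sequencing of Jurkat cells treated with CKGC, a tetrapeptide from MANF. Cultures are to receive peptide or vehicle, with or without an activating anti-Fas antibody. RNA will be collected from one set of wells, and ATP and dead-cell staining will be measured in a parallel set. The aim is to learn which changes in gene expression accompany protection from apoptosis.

1. Order the peptide N-acetylated and C-amidated. This choice matters most. Capped CKGC pretreated with dithiothreitol (DTT) protects at least one line of human T cells against Fas. An order giving only the sequence usually produces free ends, and that material is reported to damage cells severely. Its expression profile could be a record of injury.

2. Order a capped control with serines replacing both cysteines. It does not protect, so it helps separate changes linked to protection from those caused by adding peptide.

3. Confirm both ends on each certificate. A purity figure does not tell you which form was made.

4. Pretreat both peptides with DTT in water for 30 minutes at 37°C. Without this, capped CKGC modestly lowers dead-cell staining but fails to preserve ATP. The nominal DTT concentrations are 4.5 μM in pretreatment and 0.2 μM in culture. That is much too little to reduce most of the peptide, so the unit may be mistaken. Record what you use and give controls the same final concentration.

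5. Test any uncapped stock without anti-Fas before relying on it. Prepare it as intended and run 10–600 μM against vehicle matched for pH and DTT, using the planned medium, density and exposure time. Read ATP and dead-cell staining. The reported harm might come from the ends themselves, from impurities or from oxidation products, and this plate tests your stock whatever the cause.

6. Continue with that stock if viability at the working dose is about 90% of vehicle or higher. Otherwise, put it aside and run the same check on fresh capped peptide, since a plate costs far less than sequencing injured cells.

7. Run the Fas challenge with 600 μM peptide. Protection by the capped, pretreated form begins near 400 μM, and at 600 μM ATP remains close to the unchallenged level. Submit the RNA once the parallel wells confirm protection.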